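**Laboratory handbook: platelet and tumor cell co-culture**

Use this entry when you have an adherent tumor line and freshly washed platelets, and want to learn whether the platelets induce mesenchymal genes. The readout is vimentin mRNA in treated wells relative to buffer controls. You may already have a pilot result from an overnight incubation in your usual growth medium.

1. Keep platelets at room temperature at 2–4 × 10⁸/mL in PBS with 0.2% disodium citrate and 1% BSA, to limit activation while they wait.
2. Refeed confluent cells and look up the medium's calcium content. Ordinary levels can mask responsiveness, probably by activating platelets too early.
3. Assign buffer, platelet and TGF-β (20 ng/mL) wells to each EGTA dose. For DMEM, use 0, 1, 1.5, 2, 2.5 and 3.5 mM. **This titration matters most.** Matching calcium at about 2 mM can improve induction, while going beyond 3 mM can remove nearly all of it.
4. Pipette EGTA just ahead of the platelets (2 × 10⁷/mL final), so they enter medium with little free calcium. Stock volume equals target concentration × final volume ÷ stock concentration.
5. Wash and lyse at 18–20 hours, because vimentin rises slowly.
6. Keep the dose with the greatest platelet-induced expression, provided baseline, adhesion and the TGF-β response hold steady. The benefit is not widely validated, so verify it against your zero-dose wells.
7. Titrate again whenever you change medium, because calcium contents differ.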